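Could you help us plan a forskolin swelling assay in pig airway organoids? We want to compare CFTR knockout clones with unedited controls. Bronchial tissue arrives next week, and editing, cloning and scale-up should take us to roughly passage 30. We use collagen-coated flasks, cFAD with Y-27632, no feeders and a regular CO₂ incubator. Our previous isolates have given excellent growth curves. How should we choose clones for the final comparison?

Choose clones by their ability to form lasting organoids, and protect that ability from the day the tissue arrives. Thirty passages in your regular incubator will probably give vigorous cells whose organoids disintegrate, controls included. Growth curves will not reveal this, and changing oxygen at the organoid stage will come too late.

1. Reserve an incubator at 2% O₂ and 5% CO₂ now. Use it from isolation through editing recovery, cloning and scale-up, maintaining 10 µM Y-27632.
2. Freeze backups at each stage.
3. Differentiate the organoids under ambient oxygen, with Y-27632 still included.
4. Give knockouts and controls matching oxygen histories and similar passage numbers, so that culture effects cannot pass for a CFTR phenotype.
5. At the final passage, watch pilot organoids and air-liquid interface inserts for three weeks or more, with and without inhibitor. Confirm that unedited organoids stay intact and swell before comparing genotypes.

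Take that pilot seriously. The oxygen recommendation has little replication behind it, late cultures vary, and it does not guarantee CFTR function after cloning.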